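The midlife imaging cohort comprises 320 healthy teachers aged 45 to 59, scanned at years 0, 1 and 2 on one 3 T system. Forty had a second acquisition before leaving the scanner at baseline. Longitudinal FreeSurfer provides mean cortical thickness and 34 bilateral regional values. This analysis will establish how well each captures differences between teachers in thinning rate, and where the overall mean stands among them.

The repeat acquisitions share a session, and follow-up lasts only two years. The former can hide error, while the latter yields slope variance dominated by noise. Both reliability components will therefore come from external, age-matched cohorts processed like ours.

Slope variance, S, will use participants with a minimum of four scans over more than four years. After removing sex, scanner and nonlinear age effects, we will take the variance of their slopes in percent per year. Error variance, E, will equal half the variance of percentage differences between visits days to weeks apart.

Our centred scan times have squares summing to 2, making reliability S/(S + E/2). We expect low values throughout, particularly at these ages.

We predict that mean thickness will fall close to, or just above, the median region, because pooling the cortex lowers S and E by comparable fractions. We will tabulate both to check this explanation. Regional orderings replicate weakly, so each measure's rank will be reported as a range across all pairings of source cohorts.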